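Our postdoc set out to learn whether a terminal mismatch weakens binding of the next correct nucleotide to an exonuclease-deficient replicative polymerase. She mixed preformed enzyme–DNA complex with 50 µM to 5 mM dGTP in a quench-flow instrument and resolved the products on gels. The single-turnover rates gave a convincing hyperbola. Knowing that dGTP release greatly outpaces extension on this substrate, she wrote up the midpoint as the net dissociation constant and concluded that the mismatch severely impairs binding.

Her conclusion needs direct evidence of binding. Under just these conditions, the kinetic midpoint, K½, can exceed the net Kd by a factor of roughly four to thirteen. The site may already be full while a second, loosely held dGTP drives the rate higher, which would make the binding defect look worse than it is.

The priority is an equilibrium measurement. She should label the fingers domain with a fluorophore, verify activity and fidelity, and add excess mismatched DNA bearing a dideoxy primer. Titrating dGTP from low micromolar levels, with dilution and inner-filter corrections, will yield the net Kd.

She should next collect stopped-flow traces spanning tens of micromolar to several millimolar, keeping free magnesium fixed. Fitting kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen separates initial binding from closing and reopening. Mixing the bound complex with excess unlabelled polymerase on extendable DNA will trap departing dGTP and give the release rate. That rate ought to equal kopen, and the titration ought to agree with Kground/(1 + kclose/kopen).

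Removing the 3′-OH could account for some of any discrepancy. She must therefore repeat the fluorescence series with the ordinary primer, following it until reaction is complete, alongside quench experiments under the same conditions.

All raw curves should then be fitted together by numerical integration, linking constants across primers only where the data allow. If the simplest scheme leaves K½ unexplained, more equilibrated conformations will not rescue it, and she should test a branch activated by additional dGTP. Confidence contours will show which parameters are actually constrained. Dividing flux through that branch by total flux will show whether it matters at cellular concentrations or mainly in the millimolar range.

The second site remains an inference from one enzyme and one mismatch, so she should not presume it. Her revision should give ground-state Kd, net Kd and K½ individually, each with its primer. The gels alone justify reporting the midpoint only as Km.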